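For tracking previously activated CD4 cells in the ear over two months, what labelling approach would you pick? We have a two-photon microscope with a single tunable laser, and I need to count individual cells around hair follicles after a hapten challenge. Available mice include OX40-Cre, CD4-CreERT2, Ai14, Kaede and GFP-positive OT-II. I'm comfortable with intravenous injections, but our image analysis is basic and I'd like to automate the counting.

I'd use OX40-Cre crossed to Ai14 as donors and image unlabelled hosts. This driver also recombines extensively in healthy epidermis and hair follicles, so in intact mice red keratinocytes would swamp your counts.

Transfer a few million purified CD4 cells from sensitised donors intravenously into compatible Cre-negative hosts before challenge. Pilot one host first. If too few cells persist, transplant reporter marrow into irradiated hosts, wait eight to twelve weeks and confirm chimerism before sensitising. Pass Cre through mothers to limit germline recombination, and exclude donors whose B cells are uniformly red.

Activation switches on permanent tdTomato expression, which survives division and is bright enough for automated counting. It also labels many Tregs, cells activated before your challenge and, in chimeras, some CD8 cells, so include baseline images and a vehicle-treated ear, and check identity by endpoint flow cytometry.

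- Excite at about 1,000 to 1,040 nm if your laser has enough power there, or otherwise try 920 to 950 nm. Collect red, green and collagen second harmonic signals.
- Take 100 µm stacks in 2 to 3 µm steps at baseline, days 2 and 7, then every week or two. Relocate fields using vessels and follicle patterns.
- Count with Fiji's TrackMate LoG detector, starting at 8 to 10 µm diameter. Subtract the green channel to suppress hair autofluorescence, and validate against a few hand-counted stacks.

GFP OT-II transfer is better for defined specificity, but needs ovalbumin as the antigen. CD4-CreERT2 with Ai14 timestamps CD4 cells regardless of activation, while Kaede suits migration over days because the converted signal dilutes.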